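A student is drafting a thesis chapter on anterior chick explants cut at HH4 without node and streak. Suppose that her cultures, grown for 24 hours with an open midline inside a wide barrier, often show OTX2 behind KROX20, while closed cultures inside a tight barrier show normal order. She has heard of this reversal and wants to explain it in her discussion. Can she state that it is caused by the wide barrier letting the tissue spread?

Question 1. Can she name spreading as the cause?

No. Open, loosely confined explants do often reverse, but spreading is only a candidate contributor, and the open slot might account for everything. Her two conditions differ in both closure and confinement, so they cannot separate the two.

Question 2. What can she state firmly?

The reversal comes from the geometry of the cut. At HH4 the neural plate halves develop apart, collide and fold back into the gap, carrying OTX2 tissue behind KROX20. Loss of the node's polarity signals is not the explanation, and closed, tight explants keep their order without a node.

Question 3. How should she prepare further explants and word the chapter?

She should press the slot shut with an eyelash knife, burn a close barrier all around with a 250°C soldering iron, confirm contact and record the axis. This combination heals the midline and maintains order over her 24 hours. She should keep both steps, attribute the reversal to folding, and mention spreading as a possibility.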